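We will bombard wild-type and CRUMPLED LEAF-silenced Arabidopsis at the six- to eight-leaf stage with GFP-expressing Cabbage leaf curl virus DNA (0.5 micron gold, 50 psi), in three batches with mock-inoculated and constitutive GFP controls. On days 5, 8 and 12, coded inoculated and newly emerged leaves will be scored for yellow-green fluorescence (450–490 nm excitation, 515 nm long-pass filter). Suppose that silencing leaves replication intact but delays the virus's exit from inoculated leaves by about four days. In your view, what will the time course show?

I first ask what GFP scoring relies on. It works best in clear, undamaged cells with little background, whereas leaves contain chlorophyll and wounded tissue accumulates fluorescent phenolics. The long-pass filter transmits both. Chlorophyll looks red and is easily distinguished, but impact sites can glow yellow-green, so I expect some specks even on mock-inoculated leaves.

Could that conceal the delay? It would have to mimic infection in newly emerged leaves, where exit is measured. Those leaves largely escaped the particles, and viral GFP along their veins should look quite different from scattered wounds. The coded mocks will reveal the background, while the constitutive line shows true GFP colour. I therefore expect some uncertainty about faint inoculated-leaf spots, but little about systemic spread.

I expect GFP foci above mock background in inoculated leaves of both groups at about the same time, probably by day 5. Wild-type new leaves should be turning positive around days 5 to 8, while silenced plants remain mostly negative there. By day 12, silenced plants should show systemic fluorescence resembling wild type at day 8. The clearest separation will probably be on day 8, although this sampling will only bracket the four-day lag.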